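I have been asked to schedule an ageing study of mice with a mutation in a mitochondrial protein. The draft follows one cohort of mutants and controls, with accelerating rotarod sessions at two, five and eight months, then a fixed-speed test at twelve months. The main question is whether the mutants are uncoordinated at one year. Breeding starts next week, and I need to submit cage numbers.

I must reserve littermates of both genotypes that stay off the rod until twelve months. The fixed-speed test will be their first motor test, and their cages go into the request now.

Otherwise, every mouse would reach the decisive test with practice. Mutants that can still learn might compensate enough to look normal at all speeds. Changing protocol would not protect me, and neither would a shared schedule, since one genotype can gain more. I cannot count on four months of forgetting, either.

Evidence for this masking is sparse, so I will make it testable by randomising littermates to the repeated or reserved group. I will log all trials, inspect results by trial and sex, and estimate the interaction between genotype and experience at one year. A clearly larger deficit in reserved mice would indicate masking. No deficit in either group would support preserved coordination.

If the cages are refused, I will add a rapidly reversing rod beside the final test, and describe any fixed-speed null as coming from trained animals.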